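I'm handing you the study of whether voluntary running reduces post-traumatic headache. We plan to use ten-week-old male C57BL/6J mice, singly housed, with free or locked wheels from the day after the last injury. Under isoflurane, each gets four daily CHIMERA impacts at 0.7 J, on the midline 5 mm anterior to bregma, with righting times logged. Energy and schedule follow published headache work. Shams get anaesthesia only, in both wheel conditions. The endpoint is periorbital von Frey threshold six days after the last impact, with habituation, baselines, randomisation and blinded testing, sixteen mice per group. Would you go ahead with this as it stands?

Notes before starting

The comparison needs injured mice with locked wheels to be sensitive still on day six. Allodynia after mild head injury can fade within a week or two, but four impacts on a schedule taken from headache work make that day reasonable. Running will take several nights to build up, so this tests a short exposure, though C57BL/6J mice take to wheels readily. Repeated isoflurane, single housing and any general analgesia from exercise are covered by having shams in both wheel conditions.

The coordinate bothers me more. Energy and schedule have a precedent, but nothing says the position does. In an adult mouse, 5 mm anterior to bregma is around the front of the olfactory bulbs, near the junction of the frontal and nasal bones, roughly between the eyes. That is essentially where the periorbital filaments go. We would strike the same patch of skin and thin bone four days running, then measure its tenderness.

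Would it have healed in six days? Visible swelling might have, but each blow lands on tissue still inflamed from the last, and bruised periosteum, a small fracture or injured ophthalmic nerve branches could stay sensitive well beyond that. Shams have no such wound, and righting times won't reveal it. If running speeds local healing, I could get a convincing, properly blinded improvement that says little about headache. Hitting so far forward also changes how the head rotates, so the borrowed energy might not produce the intended brain injury.

I won't go ahead with that position. I'll move the impact back to the midline vertex around bregma, clear of the skin we test, and keep the rest of the design. Before committing all sixty-four mice, I'll run a small injured and sham group at the new site to confirm that day-six allodynia appears with undamaged periorbital tissue. I can't be certain local injury would have dominated the result, but I'm confident the original placement would have left us unable to exclude it.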